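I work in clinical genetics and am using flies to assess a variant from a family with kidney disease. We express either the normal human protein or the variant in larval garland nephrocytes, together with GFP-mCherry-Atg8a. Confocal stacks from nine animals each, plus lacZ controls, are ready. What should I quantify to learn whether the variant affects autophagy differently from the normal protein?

Quantify how much GFP each cell retains. The customary tally of yellow and red puncta could reverse your conclusion, because garland cells probably clear the reporter too fast to display sizable autophagosomes, and mCherry behaves inconsistently in them.

Take the central section of every cell, draw its full boundary, and read the average green intensity after background correction. Select cells identically in all groups and combine them into one value per animal. Divide each value by the lacZ group mean, then compare variant with normal protein, using nine replicates each. If variant cells are brighter, that suggests less autophagy. If they are darker, it suggests more.

The comparison requires matching acquisition settings, driver, temperature and UAS load. It also needs validation, as not every lab finds the same behavior. See whether Tor RNAi darkens your nephrocytes and Atg5 RNAi makes them brighter.

A harmful variant might change cell size or reporter synthesis, so add an unfused GFP control and obtain electron micrographs before reporting an autophagy defect.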